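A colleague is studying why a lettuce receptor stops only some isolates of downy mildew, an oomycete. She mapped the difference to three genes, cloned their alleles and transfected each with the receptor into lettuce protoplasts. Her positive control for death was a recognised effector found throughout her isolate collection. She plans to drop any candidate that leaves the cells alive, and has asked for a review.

That rule could discard the right gene. Infecting isolates carry her control effector too, so the locus may encode a suppressor, which shows nothing until death is triggered. She should confirm that they express the effector, keep her pairs, and add wells combining receptor, a fixed effector dose and each allele. Within one preparation, she should compare viability against receptor plus effector balanced with neutral DNA. Protection by only the infecting isolate's allele indicates suppression, provided baseline and receptor-free signals stay unchanged. Either explanation remains possible until she runs both tests.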